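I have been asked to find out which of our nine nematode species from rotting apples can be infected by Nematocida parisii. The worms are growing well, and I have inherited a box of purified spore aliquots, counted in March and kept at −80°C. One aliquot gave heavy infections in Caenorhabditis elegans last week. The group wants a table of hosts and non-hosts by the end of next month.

That box cannot settle the non-host column. Frozen spores can lose the ability to infect a barely susceptible species while still infecting C. elegans, so last week's check is insufficient. The evidence for this is slim, but the precaution is cheap. I will keep infected cultures going, have larvae ready on purification day, and plate equal doses on all nine species that day, alongside permissive and spore-free controls. Any positive from the box can stand. I will write "no infection detected" only after trying spores that have never been frozen.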